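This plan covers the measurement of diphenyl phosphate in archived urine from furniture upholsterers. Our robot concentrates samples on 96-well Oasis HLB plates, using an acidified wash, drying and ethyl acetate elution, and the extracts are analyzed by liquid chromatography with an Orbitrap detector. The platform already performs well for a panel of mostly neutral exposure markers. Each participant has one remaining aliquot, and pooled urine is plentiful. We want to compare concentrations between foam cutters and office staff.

Extraction recovery depends on the particular combination of analyte, sorbent and solvents, whatever detector follows. With an acidic wash and ethyl acetate, HLB can deliver roughly tenfold less of some acidic or phenolic compounds than the rest of a panel would suggest. Diphenyl phosphate is at risk. Bond Elut Plexa may do much better, yet it can lose polar neutrals. The evidence is sparse and the cause unproven, so we will complete these steps before thawing participant samples.

1. We will compare HLB and Plexa with every panel member, as this choice is likely to matter most. Each plate will carry pooled urine blanks, three wells spiked before extraction and three whose eluates are spiked afterwards.

2. We will calculate percent recovery as 100 × pre-extraction spike area / post-extraction spike area. Labeled analogs will stand in for compounds already in the pool. Values far above 100% will prompt a search for interference.

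3. We will collect the load effluent, the wash and a second elution with ammoniated methanol in separate plates. Analyte in either early fraction shows weak retention, while analyte in the last shows that ethyl acetate left it behind.

4. We will address large losses by switching sorbent or testing another eluent. Stronger spikes would leave participants' low concentrations just as undetectable. If a compromise is necessary, diphenyl phosphate sensitivity will take priority, and poorly recovered markers will receive their own labeled standards.

5. We will increase methanol in the wash by five percentage points at a time and keep the last strength at which no analyte declines, watching weak bases closely.

6. We will check precision at low concentration and determine the matrix factor, which is post-extraction spike area / solvent standard area, in dilute and concentrated urines. Heavy concentration can suppress nine tenths of the signal even with full recovery. Spike levels will therefore be based on fractional recovery multiplied by matrix factor.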